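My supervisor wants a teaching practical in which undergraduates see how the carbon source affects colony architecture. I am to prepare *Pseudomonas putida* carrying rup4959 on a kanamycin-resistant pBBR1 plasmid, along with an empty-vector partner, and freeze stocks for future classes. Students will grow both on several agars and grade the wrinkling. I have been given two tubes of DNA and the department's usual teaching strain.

Every class will inherit whichever clone I freeze. If I electroporate and keep the first resistant colony, I could bank an inactive cyclase, and students would attribute the smoothness to their media. Electroporation is reported to rearrange this construct, unlike conjugation. The observation comes from a single laboratory, and I do not know how often it happens, so I will also compare digests of my final clone's plasmid and the supplied DNA.

I will transform each plasmid into *E. coli* and set up triparental matings. Each takes 0.75 mL apiece of donor, pRK600 helper and recipient, rinsed and taken up in 50 µL LB. That sits on a 0.45 µm filter on LB agar overnight at 30°C. From a suspension in 10 mL M9, I will plate dilutions on kanamycin (25 µg/mL) and nitrofurantoin (100 µg/mL). Chloramphenicol would spare the helper.

Before freezing anything, I will streak at least 50 exconjugants and tally their forms under magnification after two days. Unexpectedly smooth clones need a plasmid check, curing, a fresh mating and another 50 streaks.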